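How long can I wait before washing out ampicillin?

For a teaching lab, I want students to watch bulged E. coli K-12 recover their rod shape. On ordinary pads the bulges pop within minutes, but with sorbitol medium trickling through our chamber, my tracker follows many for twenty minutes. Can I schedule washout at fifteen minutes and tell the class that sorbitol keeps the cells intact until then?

Not yet, because your tracker may be following bulges that have left their cells. Even a trickle can detach them, and they then stop growing and persist regardless of the parent's fate.

Look for gaps or independent movement, score detachment as a competing outcome, and follow each cell body separately. Choose your washout time from how long the cells stay intact. Before crediting sorbitol, compare against the same chamber, flow, drug and medium switch without it. Evidence on this flow effect is thin, and that control will help show whether your chamber has it.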